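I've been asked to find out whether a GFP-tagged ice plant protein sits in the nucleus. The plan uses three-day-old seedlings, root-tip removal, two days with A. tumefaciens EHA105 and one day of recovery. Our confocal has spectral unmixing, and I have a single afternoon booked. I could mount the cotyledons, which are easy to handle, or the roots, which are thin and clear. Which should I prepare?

Chlorophyll fluorescence is the usual objection to green tissue, but the microscope can separate that from GFP. What I need to examine is my feeling that the root must be well transformed because that is where I cut. Knowing that a wound improves delivery tells me nothing certain about the destination. It may release compounds that activate the bacteria, leaving each tissue's susceptibility to settle where the gene is expressed. As far as I know, that is still only a hypothesis.

I can't reason my way to the right organ from it, so I'll rely on the known staining pattern. With this strain and age, GUS shows up predominantly in cotyledons, sometimes in hypocotyls, and not in roots. My fusion will probably do likewise. I could spend the afternoon searching beautifully clear, dark roots, and come away believing that the protein is unstable.

So I'll mount cotyledons, and still take off the root tips, because more seedlings express that way. About three in four should have some expression in their cotyledons, but the positive cells may be sparse, so I'll prepare a dozen or more seedlings and scan at low power first. I'll also infect a batch a day ahead with intron-containing GUS under the same promoter and stain it whole. That should confirm the organ, and show me which parts of the cotyledon to search.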